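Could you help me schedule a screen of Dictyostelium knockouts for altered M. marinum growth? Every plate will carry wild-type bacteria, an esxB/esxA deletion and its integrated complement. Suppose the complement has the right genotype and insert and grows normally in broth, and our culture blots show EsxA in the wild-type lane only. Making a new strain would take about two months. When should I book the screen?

Schedule a pilot infection before committing two months to rebuilding. Such complements can restore roughly wild-type growth in amoebae without detectable EsxA in broth, though how often is unknown. Infect your parental Dictyostelium line with all three strains at similar starting loads, wash off and suppress extracellular bacteria, and compare fold growth across independent experiments. Record the blot as a separate expression result. If the complement consistently outgrows the deletion and approaches wild type, book the screen straight after the pilot and use the strain you have.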